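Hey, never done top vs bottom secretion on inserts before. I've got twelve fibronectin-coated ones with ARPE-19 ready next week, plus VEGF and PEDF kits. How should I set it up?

I'd run a 24-hour collection from both chambers and measure both proteins in every sample. Use three inserts as a pilot to find your ELISA dilutions, six for the main measurement, and three for ZO-1 staining or spares. Check what "ready" means first, because ARPE-19 usually need at least four weeks after confluence in about 1% serum to polarize, and even then do so modestly.

The day before, look for gaps and measure TEER, subtracting a cell-free insert. Around 30 to 50 Ω·cm² is normal for this line. On the day, rinse both sides and add fresh medium with 1% serum, using 0.5 mL on top and 1.5 mL below for 12 mm inserts, or 0.1 and 0.6 mL for 6.5 mm ones. Incubate some medium without cells as your background.

At 24 hours, collect the top first without touching the cells, then the bottom, and note the volumes. Spin for five minutes at about 1,000 g and freeze single-use aliquots at −80°C. Run duplicates, trying VEGF neat and at 1:5, and PEDF at 1:10, 1:100 and 1:1,000. If the signal is weak, extend to 48 hours.

Subtract background and multiply concentration by chamber volume before comparing sides. This is the easy mistake to make, since equal concentrations in a 12 mm insert mean three times as much protein below. Report amount per cm² per day, plus the ratio for each insert. Well-polarized RPE generally sends more PEDF up and more VEGF down, but ARPE-19 can give weak or even reversed ratios. If so, try several more weeks in medium with 10 mM nicotinamide.

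Fibronectin can bind VEGF and the membrane slows its passage, so short collections may undercount the basal side. If you can, coat two extra inserts without cells, add VEGF on top, and measure both chambers at 24 hours to see how much crosses and how much is lost. If only VEGF looks flat or reversed, section a spare insert and compare top and bottom staining for an apical marker such as ezrin before calling the cells unpolarized.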